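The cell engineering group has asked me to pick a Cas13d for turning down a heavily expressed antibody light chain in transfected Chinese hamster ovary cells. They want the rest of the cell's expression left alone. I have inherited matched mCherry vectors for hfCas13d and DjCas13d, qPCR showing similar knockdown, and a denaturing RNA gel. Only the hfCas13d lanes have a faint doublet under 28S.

I won't reject hfCas13d over that doublet. DjCas13d can upset hundreds of genes without fragmenting rRNA, so the gel could have the order backwards. What I need is the fate of a bystander message. I'll transfect each enzyme in triplicate with light-chain and non-targeting guides, read mCherry at 48 hours, subtract background, and divide targeting by non-targeting within each enzyme. Provided knockdown stays similar, the ratio closest to one wins. This isn't established in hamster cells, so I'll confirm by RNA-seq before the group commits.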